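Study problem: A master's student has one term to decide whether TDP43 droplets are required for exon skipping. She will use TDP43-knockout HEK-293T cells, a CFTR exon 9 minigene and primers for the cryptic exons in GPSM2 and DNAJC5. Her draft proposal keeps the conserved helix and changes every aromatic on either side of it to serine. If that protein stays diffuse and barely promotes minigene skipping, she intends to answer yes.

Question 1: Would her answer follow?

It would not. Replacing all the flanking aromatics severely impairs this reporter, at least partly because two tryptophans contribute separately from droplet formation. Changing just those two to serine impairs reporter splicing while droplets still form.

Question 2: What should she build?

She should change only the phenylalanines to serine, keeping the tryptophans, tyrosine and helix. In these cells that blocks visible condensation and largely preserves splicing.

Question 3: What should she measure and conclude?

She should score droplets against nuclear fluorescence 24 hours after transfection, with GFP replacing the RNA recognition motifs. For minigene splicing, she should compare full-length mutant, wild type and a C-terminal deletion at matched expression. She also needs RT-PCR of both cryptic exons in stable lines with 2–4 µM nuclear TDP43, since even all-aromatic mutants retain substantial endogenous activity. She should expect a small minigene deficit and roughly wild-type cryptic exon skipping, and on that result conclude that these exons do not require visible droplets.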